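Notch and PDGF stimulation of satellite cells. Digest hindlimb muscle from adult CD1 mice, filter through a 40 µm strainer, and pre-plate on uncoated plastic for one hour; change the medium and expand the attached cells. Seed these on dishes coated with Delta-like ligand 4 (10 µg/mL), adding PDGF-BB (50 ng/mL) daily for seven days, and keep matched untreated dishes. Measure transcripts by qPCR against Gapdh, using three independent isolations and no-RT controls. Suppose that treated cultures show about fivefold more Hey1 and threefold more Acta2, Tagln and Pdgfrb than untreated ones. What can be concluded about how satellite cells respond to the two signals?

Let's follow the satellite cells from the muscle to the PCR tube. Digestion releases them along with fibroblasts, fibro-adipogenic progenitors, pericytes, endothelial cells and macrophages. The 40 µm strainer holds back fibre fragments but passes all these single cells, so we still have a mixture.

Now we put that mixture on uncoated plastic for an hour. Fibroblastic cells attach quickly, whereas freshly isolated satellite cells attach poorly and mostly stay in suspension. That is why pre-plating normally ends with transferring the supernatant to a coated dish. Here we change the medium and keep what stuck, so most of our satellite cells go into the waste. Could the few left behind recover the culture? They would have to go from a small minority to supplying most of the RNA, and expansion on plastic generally favours the fibroblasts.

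Next we add the ligands. Stromal cells and pericytes have Notch and PDGF receptors, so fivefold more Hey1 is a believable Notch response. They also readily express Acta2, Tagln and Pdgfrb, and a threefold rise could reflect myofibroblast or mural differentiation, or preferential growth of pericytes over seven days. None of these transcripts identifies a myogenic origin. Finally we lyse the whole dish, and neither Gapdh normalisation nor the no-RT control tells us which cells supplied the RNA.

So we can conclude essentially nothing about satellite cells. The likeliest reading is that a mainly fibroblastic muscle stromal culture activated Notch and increased contractile and mural markers under the combined treatment. To ask the intended question, we should keep the unattached cells and expand them on collagen or Matrigel, or sort them, then confirm that the great majority stain for Pax7 or MyoD and few for PDGFRα before treating. Adding each ligand alone would then separate the two contributions.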